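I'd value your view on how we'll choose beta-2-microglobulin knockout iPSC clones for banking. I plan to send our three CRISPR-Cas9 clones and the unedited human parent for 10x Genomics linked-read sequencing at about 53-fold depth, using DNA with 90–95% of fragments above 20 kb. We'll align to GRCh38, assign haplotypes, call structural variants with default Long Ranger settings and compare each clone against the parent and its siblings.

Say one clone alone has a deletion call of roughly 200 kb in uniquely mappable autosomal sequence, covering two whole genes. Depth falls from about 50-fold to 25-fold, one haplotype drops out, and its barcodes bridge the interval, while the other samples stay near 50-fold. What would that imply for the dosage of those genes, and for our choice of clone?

That clone has a heterozygous deletion, leaving one copy of each gene instead of two, and I'd bank one of the other two, provided they pass your knockout and routine quality checks.

Could the library or the caller have invented it? Linked-read calls based on barcode sharing alone can be false, but look at what would have to coincide here. Depth halves across 200 kb, which represents tens of thousands of missing reads, far beyond sampling noise. The loss falls on just one haplotype, whereas GC or preparation bias should affect both. That same haplotype's barcodes connect the flanks, as expected if they are now adjacent. The sequence maps uniquely, and the parent and siblings look normal through the same pipeline, so a reference or alignment problem doesn't fit. I'd treat the DNA as missing, and I wouldn't hold up the choice for another assay.

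The drop to 25-fold, with one haplotype gone, also says that essentially all the cells carry it. Expression of the two genes may fall to roughly half, although compensation varies and one copy is often enough for normal function. The data don't say whether Cas9 caused the loss or cloning captured a rare variant, but your decision is the same either way. With two siblings available, there is no reason to carry two hemizygous genes into the bank.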